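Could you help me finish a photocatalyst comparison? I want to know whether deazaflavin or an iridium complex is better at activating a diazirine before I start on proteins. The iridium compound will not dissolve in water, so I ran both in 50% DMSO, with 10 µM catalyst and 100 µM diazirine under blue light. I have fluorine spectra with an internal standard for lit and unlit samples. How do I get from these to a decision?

Your diazirine signal falls only while working catalyst remains. In light, deazaflavin converts DMSO to dimethyl sulfone and breaks down sooner as a result, so your mixture can make it look weaker than it would be with proteins in buffer.

First, redo that arm in phosphate-buffered saline at pH 7.4. Keep your concentrations, and let the stocks supply the only DMSO, 2% in total. That much is tolerated, though no cutoff is known. Leave the hydrophobic iridium in 50% DMSO, and include a water-soluble analogue in buffer if you can.

Sparge all vials with argon for 10 minutes, then illuminate at 450 nm for 1, 2, 5 and 15 minutes. Take the diazirine-to-standard integral ratio for lit (R) and unlit (R₀) samples, and calculate percentage conversion as 100 × (1 − R/R₀).

The size of the solvent effect is only roughly known, so run deazaflavin in your old mixture alongside. Let the buffer result guide you, and settle the choice by labelling protein in aerated buffer.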